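Fifteen seconds of hand grinding leaves a kidney stone in coarse bits. Culture the liquid and you may grow nothing, although beating the stone to a slurry can yield colonies. The microbes were probably trapped inside. When a test requires passage through a barrier, a negative may only be describing the barrier.

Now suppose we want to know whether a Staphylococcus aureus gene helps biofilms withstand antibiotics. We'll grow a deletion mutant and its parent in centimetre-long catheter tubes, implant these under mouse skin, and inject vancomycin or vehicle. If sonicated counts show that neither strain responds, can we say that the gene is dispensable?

We have a passage problem as well, though it runs the other way. The stone's microbes needed to get out, and our drug needs to get in. These tubes have no flow, and tissue and immune cells stop them up, probably protecting both strains. Even a much more vulnerable mutant might survive, and we'd dismiss a gene that matters.

So, no. Intact pieces can conceal drug activity, and breaking them up afterwards won't restore it. Cut them open along their length before adding either strain. Put them in lumen down, touching the tissue, and check that none has turned over. Then compare each strain's log reduction against its own vehicle group.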